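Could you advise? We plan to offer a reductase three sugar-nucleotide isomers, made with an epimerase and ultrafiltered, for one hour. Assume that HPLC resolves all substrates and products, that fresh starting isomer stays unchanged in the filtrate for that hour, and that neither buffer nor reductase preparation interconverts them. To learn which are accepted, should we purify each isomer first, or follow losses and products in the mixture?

Your plan treats a depleted activity as absent, which can be risky because traces have effects. An edited gene, for instance, can pass for a knockout while still yielding protein, probably from a later start site. In assays like yours, epimerase surviving filtration can restock the one real substrate from the others, pulling every peak down.

That requires interconversion during the assay. Your fresh isomer would reveal any in the filtrate, yet it stays unchanged, and you have excluded the other routes.

Use the mixture, then, and spare yourself three purifications. Sample through the hour beside the normal control without reductase, and count each isomer as accepted if its loss is matched by its product and by cofactor consumption.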